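A test that recognises one feature overlooks any member of a group that lacks it. Worm cultures, for example, can pass an endotoxin assay while carrying mycoplasma, because these bacteria have none of the lipopolysaccharide being measured. A strong response to other bacteria says nothing about them.

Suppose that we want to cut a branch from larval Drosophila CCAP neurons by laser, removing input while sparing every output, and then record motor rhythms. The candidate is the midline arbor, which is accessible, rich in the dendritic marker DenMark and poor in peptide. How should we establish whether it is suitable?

"Every output", like "all bacteria", covers unlike things. Peptides leave from dense-core vesicles and classical transmitters from small clear ones. The customary reporter, syt::GFP, could overlook clear vesicles as the assay overlooks mycoplasma. We would then cut outputs unknowingly and blame any altered rhythm on lost input.

CCAP midline arbors do make output synapses despite scant syt::GFP, probably because it mostly labels the peptide pool. Intense puncta elsewhere are therefore no assurance. Before cutting, map nsyb::GFP against peptide staining in single-cell clones. Examine branches with nsyb::GFP but no peptide by serial-section electron microscopy. Where clear vesicles cluster opposite a postsynaptic thickening, choose another branch or interpret the lesion as removing both input and output.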